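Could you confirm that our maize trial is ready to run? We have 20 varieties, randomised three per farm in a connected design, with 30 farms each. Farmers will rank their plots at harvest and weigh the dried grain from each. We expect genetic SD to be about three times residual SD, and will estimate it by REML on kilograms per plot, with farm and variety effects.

Uneven fertility among farms is the usual objection, but your farm effects absorb that.

A wide spread with modest replication can be troublesome when extreme entries are estimated so poorly that the analysis discounts them. With rankings, near-constant winners and losers receive huge variances and hardly any weight, pulling genetic SD down. That is why ranking trials may need over 100 farms per variety above a ratio of two, though 30 generally do below it.

Your model, however, takes kilograms. A scale records how far ahead the best variety is even if it never loses, so both tails keep their influence. Go ahead with 30 farms per variety and the REML fit as planned.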